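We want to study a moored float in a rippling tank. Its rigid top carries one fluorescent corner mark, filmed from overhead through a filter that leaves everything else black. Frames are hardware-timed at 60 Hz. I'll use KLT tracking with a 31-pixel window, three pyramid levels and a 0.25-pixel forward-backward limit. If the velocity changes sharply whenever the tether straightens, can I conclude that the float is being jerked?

Uneven frame intervals could mimic jerks, but hardware timing takes care of that. Abrupt steps in footage of a wavy surface do also suggest mistaken matches. Those probably require a supply of similar, changing features for the tracker to confuse. Bare ripples provide them, and the resulting false jumps are why one tracks water with a window near 129 pixels, one level and a loose 8-pixel limit.

Your filter, however, removes the ripples from the picture. The tracker sees one mark of fixed shape against black, so it has no rival feature to jump to. You can read sharp velocity changes that coincide with a taut tether as real motion of the float. Go ahead with the 31-pixel window, three levels and the 0.25-pixel limit.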